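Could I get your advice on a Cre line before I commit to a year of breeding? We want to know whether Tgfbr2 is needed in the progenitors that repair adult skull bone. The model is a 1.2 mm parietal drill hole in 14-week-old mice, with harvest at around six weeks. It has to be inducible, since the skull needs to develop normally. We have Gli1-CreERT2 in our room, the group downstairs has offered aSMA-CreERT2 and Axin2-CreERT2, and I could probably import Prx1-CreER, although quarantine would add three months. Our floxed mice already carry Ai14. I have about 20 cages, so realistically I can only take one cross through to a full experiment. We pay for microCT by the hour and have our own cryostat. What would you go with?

I'd go with Gli1-CreERT2. It labels the adult suture progenitors that contribute to calvarial repair, and it's already in your room. Axin2 marks an overlapping population and is my fallback. aSMA catches cells activated after injury but largely misses the dural surface, where most new bone can form. Prx1 isn't worth the quarantine.

Breed Cre-positive flox/flox mice to Cre-negative flox/flox mates, keeping Gli1-CreERT2 heterozygous because it's a null allele. Aim for 10 to 12 per genotype, balanced by sex, and give everyone tamoxifen at 75 to 100 mg/kg for five days, finishing two weeks before surgery. Place the hole's edge consistently about 0.5 to 1 mm from the sagittal suture, since the suture's contribution falls with distance.

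While breeding, drill three or four identically induced Cre-positive Ai14 mice with a wild-type Tgfbr2 allele and cryosection at two weeks. Score the outer surface, leading edge and dural surface separately. If few osteoblasts in the new bone are red, try Axin2 before committing. Later, confirm deletion in sorted Tomato-positive cells, because Ai14 recombines more readily than most floxed alleles.

Scan once, ex vivo at six weeks, at about 10 µm with several skulls per holder, then section the same samples and trace new bone at those three sites. If labeling is uneven, make the labeled sites your primary outcome, since untargeted bone can mask a loss on microCT. Include a few uninjured knockouts, since deletion could change the sutures even in adults.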